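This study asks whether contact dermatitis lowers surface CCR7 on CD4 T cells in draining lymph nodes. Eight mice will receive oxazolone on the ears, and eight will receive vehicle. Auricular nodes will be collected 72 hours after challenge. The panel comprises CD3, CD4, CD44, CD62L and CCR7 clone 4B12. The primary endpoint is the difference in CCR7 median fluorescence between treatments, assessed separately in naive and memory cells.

CCR7 fluorescence arises when antibody reaches an accessible site on the receptor. Bound chemokine, particularly CCL19, reduces 4B12 binding, so cells from inflamed nodes can look dim with all their receptors still on the surface. Direct staining cannot separate this from true loss. We will therefore compare treatments with and without ligand stripping.

**Calibration.** Evidence for masking is limited and varies between laboratories, so we will first check that loading control cells with CCL19 on ice dims them. We will then try acid exposures of 15–60 seconds. We will adopt the shortest that restores staining while preserving viability, lineage markers and CCR7 on unloaded cells.

**Processing.**
1. Keep fresh suspensions cold, because warmth permits ligand release and receptor recycling.
2. Divide every mouse's cells, including vehicle controls, into acid and mock aliquots, each with a fluorescence-minus-one (FMO) tube.
3. Resuspend the acid aliquot in ice-cold 0.2 M acetic acid with 0.5 M NaCl for the chosen time. Use cold buffer for the mock.
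4. Neutralize immediately with excess cold buffered medium and wash twice.
5. Stain identically, with viability dye, and in the cold if the signal allows.

**Analysis.** Within each subset, S is the CCR7 median minus its FMO median. We will report both signals and a rough masked fraction per mouse, 1 − S(mock)/S(acid). A treatment-by-wash interaction, with mouse as a random effect, will test whether stripping changes the group difference.

**Interpretation.** If oxazolone samples rise to match washed controls, we will report reduced staining consistent with occupancy. Convergence through falling control signal suggests acid damage. A remaining gap calls for permeabilized staining and mRNA measurement, since internalization or reduced synthesis can accompany masking. We will measure nodal CCL19 to support the cause, and count T cells in nodes and ears before making any claim about retention.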